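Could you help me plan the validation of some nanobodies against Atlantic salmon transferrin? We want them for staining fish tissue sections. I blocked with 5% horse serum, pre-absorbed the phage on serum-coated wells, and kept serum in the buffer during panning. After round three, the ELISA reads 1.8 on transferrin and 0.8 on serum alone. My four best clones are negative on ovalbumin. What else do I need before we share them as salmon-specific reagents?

Panning recovers any target binder that escapes pre-absorption, including clones that also recognise a relative in the blocker. Your serum contains horse transferrin, and the high background may reflect such clones. Ovalbumin cannot reveal them.

Test purified horse transferrin first. Titrate each nanobody against both transferrins, starting with twofold steps from about 0.08 to 10 µM and going lower if saturated. Include an unselected nanobody. Using one orientation and model, report Kd(horse)/Kd(salmon). A value near one means no discrimination, in which case change blocker, counter-select with horse transferrin and retest.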